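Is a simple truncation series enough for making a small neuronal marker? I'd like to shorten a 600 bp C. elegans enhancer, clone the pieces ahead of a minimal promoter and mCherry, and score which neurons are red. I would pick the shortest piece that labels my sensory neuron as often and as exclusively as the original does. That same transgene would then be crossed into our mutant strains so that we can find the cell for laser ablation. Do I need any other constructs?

No, the truncation series is enough.

Trimming becomes misleading when you use it to decide which sequences an enhancer requires. The twk-16 enhancer, stripped of both flanks, still labels DVA faintly among many other neurons, even though replacing those flanks at their original length silences it. A claim that flanks are dispensable therefore calls for substitutions too.

You, however, will be using the very transgene you scored, simply to find a cell. Its performance is something you will have observed directly, and nothing in your experiment rests on why it works. Go ahead as follows.

1. Clone the 600 bp original and each shorter piece into the same vector, in the same orientation, and confirm the inserts and junctions by sequencing.
2. Establish at least three independent lines per construct. Choose them by the transformation marker alone, so that you aren't selecting flattering mCherry patterns.
3. Examine animals at the stage you will ablate, with fixed imaging settings. Record how often your neuron is labeled and, separately, how often other cells are.
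4. Compare each piece with the original, allowing for variation between lines. Reject pieces that label the neuron less often or add other cells.
5. Take the shortest piece that passes, and make sure it is bright enough on the ablation microscope. If it isn't, move up to the next passing size.
6. Keep the promoter, spacing, junctions and orientation exactly as tested. These details can matter: the twk-16 core stops labeling DVA when it is flipped.

When you write it up, describe the fragment as sufficient to mark the neuron in this construct. Then cross that transgene into your mutants and use it.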